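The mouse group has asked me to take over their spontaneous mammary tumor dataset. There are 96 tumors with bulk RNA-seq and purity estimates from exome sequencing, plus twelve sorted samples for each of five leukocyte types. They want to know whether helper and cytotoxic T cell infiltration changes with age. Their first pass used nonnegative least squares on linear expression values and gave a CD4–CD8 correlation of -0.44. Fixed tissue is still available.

That -0.44 bothers me. The two T cell profiles are much alike, and a residual ten times larger weighs a hundred times more. If a mammary tumor pours out one signature transcript, the fit will favor whichever subset explains it best at the other's expense. I could end up relating age to that transcript.

I'll rebuild the inputs first. Signature genes must correlate with exome purity at r ≤ -0.2 and P ≤ 0.05. Tumors and sorted cells go through batch correction together. Twelve samples per type clears the minimum of ten for median profiles, though any types correlating at 0.9 or more get only one representative. Next I'll drop the pooled top 1% of signature genes from the references.

For each tumor I'll then find the abundances f_c ≥ 0 that minimize Σ_g (Y_g − Σ_c f_c X_gc)², with Y the tumor, X the references, g the genes and c the cell types.

None of that catches a gene that is modest in sorted cells and enormous in tumors, so the next part matters most. If the CD4–CD8 Pearson r is still -0.3 or lower, I'll ask which surviving signature gene ranks first in each tumor. Any gene ranking first anywhere comes out everywhere, references included. I'll refit, recheck, and go around again until r passes above -0.3. Only then will I bring in age.

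I'll log what came out alongside the initial and final correlations, and verify that I've lost little and can still tell the subsets apart. Should I use up their markers or never clear the threshold, the group gets one pooled T cell score.

I have no proof that this improves accuracy in mice, and the ending correlation merely reflects my heuristic cutoff. Staining the fixed tissue for each subset is the real test, and a confirmed inverse relationship should stand. I'll also explain that each score compares tumors of this type only, so dividing them won't yield a cell ratio.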